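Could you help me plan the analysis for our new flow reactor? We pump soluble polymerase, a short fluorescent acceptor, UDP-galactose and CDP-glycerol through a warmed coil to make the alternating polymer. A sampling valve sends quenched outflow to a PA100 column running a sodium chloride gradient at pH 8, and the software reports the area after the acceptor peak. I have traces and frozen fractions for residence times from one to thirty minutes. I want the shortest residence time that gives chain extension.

Taking the first time with a late peak would probably overestimate the residence time you need. Galactose reduces a short chain's retention while glycerol-phosphate increases it, so outflow carrying five or more added repeats can resemble untouched feed. A gentler gradient may not help. Base the decision on a gel.

1. Prepare short standards by alternating single transfers with mutants that each have one working transferase domain. Filter out the enzyme between steps.
2. Check that these standards separate from the acceptor on 25% polyacrylamide, since resolution of individual repeats is not assured. Inject them through your valve too. The cancellation is documented for only one polymer family and column type, and you need its extent with your acceptor.
3. Examine your frozen fractions first. For fresh runs, start with 25–50 nM enzyme, 50–250 µM acceptor and 5 mM of each donor, then adjust using a wild-type time course. Keep enzyme low, because it can start chains without acceptor.
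4. Collect controls without enzyme, without acceptor and with each donor alone. Include a wild-type batch reaction as the positive control.
5. Add an equal volume of 2 M sucrose to every quenched sample. Load in order of residence time, with unreacted acceptor on each gel.
6. Scan the tag's fluorescence, then develop with Alcian blue and silver. Staining is the established readout, but fluorescence should help reveal very short products and distinguish untagged polymer.
7. Choose the earliest fraction with an acceptor-dependent ladder or smear that differs from the acceptor and single-transfer lanes. Assign bands from your standards and controls, because both tag and charge affect mobility.

If a setting remains doubtful, rerun it with only the donor required next. Galactose gives an earlier HPLC peak and glycerol-phosphate a later one, although either proves just one transfer. Keep the automated readout for that test and for longer polymers.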